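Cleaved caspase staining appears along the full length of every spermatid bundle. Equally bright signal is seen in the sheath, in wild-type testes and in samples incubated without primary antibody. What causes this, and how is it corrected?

The signal is background, most likely from nonspecific secondary antibody binding or otherwise from autofluorescence. A sample with neither antibody distinguishes them, because only autofluorescence persists.

If that sample is dark, use a highly cross-adsorbed secondary at 1:500 to 1:1000, spun to remove aggregates. Block for an hour in 5% serum from the secondary's host, and wash four times for 15 minutes in PBS with 0.1% Triton. If it still glows, fix for only 20 minutes in fresh 4% formaldehyde and move to a far-red fluorophore. With biotin-based detection, switch to a directly conjugated secondary, since spermatid mitochondria contain biotin.

Wild-type testes should remain positive in cystic bulges, waste bags and individualizing spermatids, where caspases are normally active. The correction has worked when that pattern appears and the no-primary control is dark.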